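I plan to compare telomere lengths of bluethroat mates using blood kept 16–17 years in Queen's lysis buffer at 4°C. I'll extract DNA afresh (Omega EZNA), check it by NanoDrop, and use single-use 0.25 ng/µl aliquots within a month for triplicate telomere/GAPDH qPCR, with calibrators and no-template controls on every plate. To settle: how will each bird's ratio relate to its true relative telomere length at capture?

The first concern is whether 16–17 years of storage has damaged the template. Queen's buffer does more than lyse cells: its EDTA withholds the metals that nucleases need, its sarkosyl inactivates proteins, and its Tris keeps the pH where depurination is very slow at 4°C. Some breakage is expected, but both qPCR targets are only about a hundred bases long. As a rough estimate, DNA reduced to 10 kb pieces would lose just 1% of such targets, and shared losses cancel in the ratio. Serious distortion would need much heavier or uneven damage, which is unlikely in mates sampled and stored alike.

The later handling could also act on the DNA. Carried-over EDTA, detergent, chaotrope or ethanol can inhibit the two reactions unequally, but nucleated bird blood yields abundant DNA, so column washing is followed by a dilution of roughly a hundredfold. Silica columns shear DNA to pieces still far longer than the amplicons. Tube walls can adsorb some DNA at 0.25 ng/µl, but the loss would have to be sequence-selective and differ among birds to reorder them. That is unlikely to matter within a month in identically handled, single-use aliquots. GAPDH normalisation corrects modest bulk losses and NanoDrop errors.

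Finally, the primers also count interstitial telomeric repeats, which many birds carry. A similar amount in every bird compresses proportional differences while preserving rank. Variation among birds would have to rival that in terminal repeats to obscure the ranking, and nothing given suggests this.

Each bird's ratio should therefore track its relative telomere length at capture, with ordinary qPCR scatter, and be suitable for comparing mates. It is an index against the calibrator, so it will not give kilobases or reliably separate nearly equal birds. The plan can proceed, with aliquots kept frozen and plate effects accounted for.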